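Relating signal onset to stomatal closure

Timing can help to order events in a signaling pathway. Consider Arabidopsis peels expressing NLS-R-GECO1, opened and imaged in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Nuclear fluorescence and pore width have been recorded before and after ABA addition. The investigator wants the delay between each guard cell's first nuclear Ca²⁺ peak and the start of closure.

This delay is meaningful only if ABA caused the peak. The bath's 20 µM CaCl₂ can evoke similar transients unaided, making onset appear too early. The recordings should therefore be repeated. Use complete buffer to open the pores, change to the same mixture without CaCl₂ for a five-minute baseline, and introduce ABA in that mixture. Because the effect is not widely replicated, first compare both baths over a whole vehicle-only run. Confirm also that ABA still elicits peaks and closure, since calcium withdrawal could weaken either.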